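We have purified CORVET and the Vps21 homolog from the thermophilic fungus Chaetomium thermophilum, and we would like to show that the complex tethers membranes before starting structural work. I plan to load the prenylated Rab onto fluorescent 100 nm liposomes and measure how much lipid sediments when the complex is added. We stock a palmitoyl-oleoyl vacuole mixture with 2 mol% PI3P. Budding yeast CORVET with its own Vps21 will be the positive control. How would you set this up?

I would make fresh liposomes, since even your positive control is likely to fail on that stock. Budding yeast CORVET tethers efficiently at roughly 10 mol% PI3P, five times what you have. It also needs the right surroundings, and extra PI3P rescues neither a palmitoyl-oleoyl mixture nor dilinoleoyl PC/PE alone.

Combine the dilinoleoyl forms of PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol%, respectively. Complete the mixture with 10 mol% long-chain PI3P, 18 mol% soy PI, 8 mol% ergosterol and 1 mol% each of diacylglycerol and fluorescent PE.

First establish that the yeast complex pellets substantially more lipid than reactions lacking either the complex or the Rab. Then test your new complex on the same lipids, with matching controls.

The support for this recipe is narrow and comes only from yeast, so it is just a starting point for Chaetomium. Find that complex's own requirement by varying PI3P up to at least 10 mol%, holding PC plus PI3P at 47.6. A negative result at 2 mol% would not show that your protein is inactive.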